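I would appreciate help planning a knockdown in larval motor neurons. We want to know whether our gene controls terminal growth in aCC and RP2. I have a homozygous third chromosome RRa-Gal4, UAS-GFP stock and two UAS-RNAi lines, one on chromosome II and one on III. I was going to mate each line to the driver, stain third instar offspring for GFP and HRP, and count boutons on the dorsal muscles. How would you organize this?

A green terminal appears when a neuron makes enough Gal4, and from it enough GFP, to be seen. With RRa-Gal4 in third instars, one driver-GFP chromosome usually achieves that only in aCC, on muscle 1. Two copies add RP2, on muscles 2, 9 and 10. Your crosses supply one, so RP2 might look normal simply because it was barely targeted.

The essential change is to bring the driver in from both parents. Call that chromosome D and the RNAi insertion U.

1. Use your present cross, D/D to U/U, for aCC alone. Score muscle 1, with the HRP-positive terminals on muscles 9 and 10 as staining controls.
2. To reach both neurons with the chromosome II line, build U/U; D/D using double balancers. Mate it to D/D and dissect the U/+; D/D offspring.
3. For the chromosome III line, recombine U onto D in females, verify driver, reporter and RNAi, and mate the recombinant to D/D.
4. Follow any balancers with Tubby or fluorescence. Avoid an unmarked backcross, in which only a quarter of larvae inherit both an unlinked U and two copies of D.
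5. Give controls the same number of D chromosomes as the knockdowns. In homozygotes, muscles 9 and 10 no longer serve as untargeted controls.
6. Stain a pilot of each final genotype at your intended stage and temperature. Look for RP2 posterior to aCC in the cord, and record the fraction of hemisegments labeled on each muscle.
7. Verify knockdown separately in each neuron, then count only boutons you can trace to it, as these muscles have several inputs.

Do run the pilot, because the evidence is qualitative and other labs report mixed results. The second chromosome also doubles the reporter, so an unlabeled RP2 may retain weak Gal4 activity, and one copy can affect both cells in embryos and first instars. Test warmer rearing or antibody amplification before trusting either as a substitute.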